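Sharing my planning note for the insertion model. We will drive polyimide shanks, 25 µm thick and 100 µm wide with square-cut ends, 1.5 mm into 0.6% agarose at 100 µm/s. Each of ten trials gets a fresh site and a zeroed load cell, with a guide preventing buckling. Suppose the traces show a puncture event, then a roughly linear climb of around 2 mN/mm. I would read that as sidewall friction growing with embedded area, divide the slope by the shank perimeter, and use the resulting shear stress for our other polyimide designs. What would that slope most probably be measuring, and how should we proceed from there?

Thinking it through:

I'll check the magnitude first. The perimeter is 0.25 mm, so 2 mN/mm implies a sidewall shear stress of 8 kPa. Agarose at 0.6% has a stiffness of roughly ten kilopascals, breaks at modest strain, and is almost entirely water. For a wet, smooth interface to slide at 8 kPa, it would have to carry a stress comparable to or above the gel's strength. Ordinary sidewall friction looks implausible.

What else grows with depth? Steady cutting should give a plateau, and in a reasonably deep gel the dish bottom should barely matter to so small a tip. Drift of 3 mN in fifteen seconds, repeated across ten zeroed trials, is also unlikely.

A square end, however, can trap gel, squeeze out its water and push a growing compacted plug ahead of itself. That would enlarge the effective tip and could give a rising force that mimics friction, although labs report mixed results on whether blunt tips drive such a rise. The guide is another candidate, because a few millinewtons is around the buckling load for a millimetre or so of this shank, so it may bow and rub. But that rubbing needs a compressive load to start it, unless the guide is misaligned, so I suspect it mainly amplifies resistance arising elsewhere.

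My best reading is that the slope mostly measures accumulating resistance at the blunt tip from gel compaction. I'm only moderately sure of that mechanism, but fairly confident that 8 kPa would not transfer to other designs as a polyimide shear stress.

I would hold off on scaling by perimeter. First, run the guided stroke into water to catch misalignment drag. Then withdraw partway in gel and readvance along the same track, stopping short of its bottom. With the tip unloaded, that force gives the sidewall estimate, and the excess on first insertion should be modelled separately for each tip geometry.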